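How much of a result is settled before the assay begins? I read that cultured rat visceral fat responds to the hormone angiotensin II if taken from fed animals at midday, but not after a fast, probably because fasting depletes a relay protein. The dishes are treated identically.

Yeast tells a similar story. Its ADH2 promoter works strongly in cells grown on ethanol, but feebly in cells that turn to ethanol after using up glucose in minimal medium, possibly for lack of protein synthesis. In both cases, yesterday's conditions persist in today's cells.

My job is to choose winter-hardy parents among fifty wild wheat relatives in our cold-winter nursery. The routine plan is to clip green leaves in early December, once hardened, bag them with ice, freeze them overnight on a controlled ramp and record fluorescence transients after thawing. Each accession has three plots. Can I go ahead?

The challenge is carefully specified, but the preparation is simply taken as sufficient, and tissue doesn't forget its preparation. My nursery stands in for the donor rat or the yeast flask, with frost in place of feeding. Cultivated wheat sampled this early gives weak survival rankings, perhaps because its leaf membranes haven't experienced enough freezing. I can only suspect this in its relatives, but I might discard the best parents.

I'll move the main collection to February, after weeks of frost and before regrowth, taking ten undamaged leaves each. Within each species, I'll check that reaction-centre density, trapping and electron transport per cross-section all fall as dissipation rises across accessions, and resample later otherwise. To establish whether these rules transfer, I'll compare December and February scores for a subset against whole-plant freezing tests.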